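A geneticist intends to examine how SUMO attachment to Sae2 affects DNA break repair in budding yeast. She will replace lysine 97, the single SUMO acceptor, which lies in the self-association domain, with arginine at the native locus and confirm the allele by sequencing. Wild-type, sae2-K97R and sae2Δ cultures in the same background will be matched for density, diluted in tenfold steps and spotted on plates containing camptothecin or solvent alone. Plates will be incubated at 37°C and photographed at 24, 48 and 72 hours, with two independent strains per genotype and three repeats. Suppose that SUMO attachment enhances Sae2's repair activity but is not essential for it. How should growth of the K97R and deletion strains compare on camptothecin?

Camptothecin traps topoisomerase I on DNA, and replication converts these complexes into breaks. Sae2 works with the Mre11–Rad50–Xrs2 complex to process the damaged ends for recombination, so growth on the drug reports how much Sae2 function a cell has. The deletion has none. K97R removes the SUMO acceptor but leaves the protein in place, so under the stated assumption it loses the enhancement while retaining basal activity.

Could the substitution also destabilise Sae2, given its position in the self-association domain and the incubation at 37°C? To change the expected ranking, it would have to eliminate nearly all functional protein, making the mutant behave like the deletion. Lysine to arginine is a conservative change that preserves positive charge, and a lysine accessible to the SUMO machinery is likely to be exposed rather than packed into a core. Expression also remains under the native promoter. Severe destabilisation is therefore unlikely, and a modest reduction in protein would push in the same direction as loss of SUMO, still leaving an intermediate phenotype.

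On solvent alone, all three genotypes should grow similarly. On camptothecin, tenfold dilutions will show a large defect clearly, whereas a partial defect may appear as smaller colonies or roughly one fewer spot of growth. The size of the gap will depend on dose, and the successive photographs will help capture it before slower colonies catch up. Agreement between independent strains will tie the phenotype to the allele.

At a discriminating camptothecin concentration, the expected order of growth is wild type, then sae2-K97R, then sae2Δ. The K97R strains should be mildly to moderately sensitive and should grow clearly better than the deletion strains.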